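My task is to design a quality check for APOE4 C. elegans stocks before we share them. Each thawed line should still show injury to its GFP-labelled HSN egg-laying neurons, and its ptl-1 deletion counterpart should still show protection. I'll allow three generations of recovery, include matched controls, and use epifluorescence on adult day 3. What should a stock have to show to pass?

A pass criterion defines a condition by a chosen sign. If the sign takes more than the condition to produce, good material gets rejected. I remember this from heparin analysis, where enzyme cleavage shows that an end sugar lacks a sulfate, yet many such sugars go uncut, some probably because the enzyme is also particular about their neighbours.

My tempting sign would be a beaded or vanished neuron. That can accompany dysfunction by day 3, but its appearance is inconsistent and the reason unknown. By demanding it, I could discard perfectly good stocks as having lost their phenotype.

The check should include proximal axon path. Hooks, extra bends and elongation might pass for wiring errors, but they build up in adulthood and track dysfunction. I should expect them two to three times as often with APOE4, and partly suppressed by the deletion. Larger somas wouldn't demonstrate protection, since the deletion produces that appearance anyway.

I'll score 80–100 worms per line, given FUdR from mid-to-late L4, and log classical degeneration separately, confirming apparent losses by differential interference contrast. Stocks will pass when axon path and internal hatching in unsterilised siblings both give the expected ranking.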